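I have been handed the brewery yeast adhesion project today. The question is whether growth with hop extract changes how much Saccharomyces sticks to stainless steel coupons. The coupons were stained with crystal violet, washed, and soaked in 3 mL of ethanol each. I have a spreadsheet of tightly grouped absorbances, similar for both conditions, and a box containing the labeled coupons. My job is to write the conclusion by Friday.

These numbers tell me what came off the steel. To treat them as bound dye, I must assume both kinds of deposit gave up the same proportion. Hop extract might alter the deposit so that it keeps more stain, and a consistent shortfall would still produce lovely replicates. I don't know that this happens with yeast, but the coupons let me check.

I'll soak every original coupon, controls included, in 3 mL of 10% (v/v) acetic acid for an hour and read at 570 nm against acid. Any lingering purple means further rounds for all of them, until the readings are close to blank. I also need yeast-free coupons processed with and without hops.

Absorbance depends on solvent, so each solvent gets its own standard curve. Blank-corrected absorbance times dilution factor times volume, divided by slope, gives each fraction's mass. I'll show both fractions but base the conclusion on their sum and the confidence interval for its difference. A ratio of leftovers alone would not describe total staining, and any claim about yeast numbers needs separate counts.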